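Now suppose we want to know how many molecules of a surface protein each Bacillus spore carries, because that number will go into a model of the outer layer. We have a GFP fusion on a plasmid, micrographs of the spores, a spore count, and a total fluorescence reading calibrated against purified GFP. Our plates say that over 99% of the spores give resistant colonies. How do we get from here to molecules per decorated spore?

You need the right denominator, and those plates cannot supply it. Even with near-perfect retention, plasmid strains can produce plenty of dark spores. So pick a few hundred in brightfield, score them against an untagged control, and calculate the fluorescent fraction, p. Divide the background-corrected GFP total by p times the spore count. If p were one half, assuming complete labeling would halve your answer. For the model, repeat this with a single-copy chromosomal fusion, which should be dimmer but label most spores. That expectation rests on one species, so measure p again.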